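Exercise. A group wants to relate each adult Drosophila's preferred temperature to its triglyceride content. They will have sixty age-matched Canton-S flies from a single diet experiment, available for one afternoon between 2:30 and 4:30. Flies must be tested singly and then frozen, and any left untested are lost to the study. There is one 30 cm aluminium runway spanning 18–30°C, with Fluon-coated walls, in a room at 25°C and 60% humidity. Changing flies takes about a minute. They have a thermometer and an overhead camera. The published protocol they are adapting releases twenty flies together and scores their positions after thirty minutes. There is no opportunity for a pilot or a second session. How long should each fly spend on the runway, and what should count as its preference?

Start with the clock. There are 120 minutes, and each change costs one. Testing all sixty flies allows one minute apiece, five-minute trials allow twenty flies, and the published thirty minutes allows only three.

One minute is tempting, since a correlation needs numbers and untested flies are wasted. Yet imagine sixty flawless trials showing no relationship with triglyceride. The likeliest explanation would be that preference was never measured. A newly transferred fly tends to run or freeze, and it must explore a gradient of only 0.4°C per centimetre before its position expresses a choice. Even brisk walking takes a good part of that minute to cover the runway and return.

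That makes the danger substantial, and extra flies cannot cure it. If fat reserves affect walking, a startle response could even produce a convincing but false relationship with temperature.

How much longer is enough? Ten minutes would give better individual estimates but leave only ten flies. Five should allow some recovery and several traverses while keeping twenty. The published half hour lets a whole group settle for a single snapshot, whereas the camera can accumulate evidence continuously.

The other worries are smaller. Preference drifts through the day, but the window is short. The cold end slows flies, although 18°C should not immobilise them. Fluon keeps them off the walls and near the surface whose temperature matters.

I would test twenty randomly chosen flies for five minutes each, releasing them at the centre and freezing them immediately afterwards. Discard the first two minutes, and define preference as the median temperature occupied during the last three. Map the surface temperatures with the thermometer beforehand, and decide in advance to exclude flies that never leave the release area. I am fairly confident this beats one-minute trials, though less sure that five is the best duration. Twenty flies will reveal only a strong association, so a null result would remain inconclusive.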